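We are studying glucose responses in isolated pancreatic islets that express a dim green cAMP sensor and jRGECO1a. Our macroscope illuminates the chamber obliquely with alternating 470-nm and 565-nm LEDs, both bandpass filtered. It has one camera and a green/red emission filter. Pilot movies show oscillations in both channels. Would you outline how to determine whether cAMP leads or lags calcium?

Your first priority is making sure that the calcium frames contain only red fluorescence. A phosphor-converted 565-nm LED has a violet side peak near 425 nm, which a narrow bandpass may transmit. It can excite your cAMP sensor, whose emission reaches the camera through the two-band filter. Correlating the movies as they stand could then pull the apparent lag toward zero.

1. Obtain full spectra for both LEDs and their filters, including out-of-band transmission. Oblique illumination has no dichroic to help reject stray wavelengths.

2. Mount a 450-nm longpass on the 565-nm source. Image islets expressing only the cAMP sensor with it on and off. If those frames lose more signal than ordinary filter loss accounts for, violet light was leaking and the pilots should be redone. There is no established size for this effect, so rely on this test.

3. Leave the longpass on and image purified green protein, red protein and buffer at several powers and exposures. Calculate E = power × exposure and R = E(off-peak)/E(on-peak). For each protein and R, plot blank-subtracted off-peak against on-peak fluorescence. The slope is the crosstalk ratio C. Use the value matching your islet settings.

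4. Compare the two directions. Green into red should now be very small. Expect red into green to persist, perhaps at several percent, because blue light excites jRGECO1a directly. That can matter with your dim sensor.

5. Before ΔF/F, compute F470(corrected) = F470 − C(red) × F565. This adds noise, so skip it if the subtracted term is small relative to the green signal.

6. Estimate the lag by cross-correlation, trying several values of C. A negative notch at zero lag suggests overcorrection. Do not aim for zero correlation, since these messengers are biologically coupled. Verify a doubtful result with a cAMP-insensitive version of the sensor.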